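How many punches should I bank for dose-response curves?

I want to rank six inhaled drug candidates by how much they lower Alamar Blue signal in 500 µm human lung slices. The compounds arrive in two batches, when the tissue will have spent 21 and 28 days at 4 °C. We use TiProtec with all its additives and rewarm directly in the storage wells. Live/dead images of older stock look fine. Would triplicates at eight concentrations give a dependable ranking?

Triplicates are a reasonable start, but the curves depend more on how much activity survives storage. Bank this tissue without deferoxamine and LK 614. With your warming procedure, those iron chelators can cut the available signal to about half of the chelator-free level at three weeks and a fifth at four. Your second batch would have little range left for measuring inhibition, and live/dead images would not warn you.

This effect is not widely validated, so pilot both formulations on randomized punches from the same donors. At each intended date, warm them for three hours at 37 °C in their storage wells, then run a two-hour Alamar Blue assay. Choose by 100 × (stored − blank) / (fresh baseline − blank), and use the scatter among punches to set replication.

For the screen, normalize blank-subtracted readings to vehicle controls from the same donor and day, and include a shared reference compound in both batches. Normalization cannot restore lost function. Even the better formulation gives up around half by four weeks, so obtain tissue within a fortnight of dosing if you can.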